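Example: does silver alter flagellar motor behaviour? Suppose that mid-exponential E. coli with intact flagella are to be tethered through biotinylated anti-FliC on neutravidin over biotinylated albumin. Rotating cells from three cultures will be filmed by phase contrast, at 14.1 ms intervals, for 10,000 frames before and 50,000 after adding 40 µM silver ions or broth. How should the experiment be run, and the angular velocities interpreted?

Following rotation from motor to camera, the first question is whether the antibody holds several flagella. Such cells generally sit still or wobble, so selecting smooth rotators removes them. A second attachment could form later, but it would have to occur much more often with silver to mimic an effect. Each cell's baseline and the broth control make that an unlikely explanation for widespread slowing.

The silver can also go elsewhere. The albumin coating holds roughly picomoles per square centimetre against 40 nanomoles of silver per millilitre, so it is a negligible sink. Chloride and broth components bind far more, making 40 µM a nominal dose specific to your medium.

At the camera, 71 frames per second resolves rotation up to about 35 Hz. Tethered cells usually turn at roughly 10 Hz or less, so aliasing is unlikely, although very brief pauses will blur.

I would run it as planned. Wash away loose cells, choose cells that rotate freely about a fixed pivot, and record the 141-second baseline. Add fresh silver nitrate solution or broth with identical gentle handling, discard the mixing frames, and follow the same cells for the remaining 12 minutes or so, retaining those that stop. Unwrap the body angle and divide each change by 14.1 ms. Report running speed, paused fraction and reversal rate separately, since signed averages cancel opposing rotations. Changes from baseline exceeding those with broth would show that silver alters motor behaviour, though they would not distinguish direct motor damage from loss of proton motive force.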